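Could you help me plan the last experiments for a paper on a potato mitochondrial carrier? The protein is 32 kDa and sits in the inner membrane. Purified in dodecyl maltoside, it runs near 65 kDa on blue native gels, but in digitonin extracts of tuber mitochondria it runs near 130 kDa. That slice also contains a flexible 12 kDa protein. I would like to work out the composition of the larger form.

Most people would first divide by 32 and propose a dimer and a tetramer, or fill the gap with the small protein. However, bound detergent and lipid can make a monomeric carrier appear several times heavier, so your two samples are not yet comparable.

Start by spiking tagged, purified carrier into the digitonin extract. Also run it alone with matched detergent type, detergent concentration and lipid. If those conditions bring it to 130 kDa, that position needs no partner to explain it. Do not discount the monomer before this test.

Next, run a dilution series of each purified protein on native and SDS gels. A disordered protein can reach your slice as a self-oligomer, or shift a true complex much higher. Reconstitute any candidate complex, verify it, and run it cold under the matched conditions, blotting whole lanes for both proteins.

Claim binding only if co-immunoprecipitation agrees, ideally across knockout and rescue material with measured expression. Results vary from group to group, so establish the size of any shift with your own carrier.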